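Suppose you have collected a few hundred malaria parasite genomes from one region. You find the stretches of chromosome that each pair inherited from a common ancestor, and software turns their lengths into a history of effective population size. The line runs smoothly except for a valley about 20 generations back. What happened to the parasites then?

Most people would raise the length cutoff, reasoning that segments of that age average 2.5 cM and might be miscalled. That damages older estimates and keeps a likely contributor: immediate relatives' long segments, younger than 1.5 generations. Even perfectly called, these can bend an IBDNe curve near generation 20. Deleting them greatly shrinks the valley in simulations, but real segments carry no dates, and pruning highly related pairs is an unvalidated substitute. Findings differ among labs, so try the deletion in your own simulation, and claim no bottleneck without independent evidence.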